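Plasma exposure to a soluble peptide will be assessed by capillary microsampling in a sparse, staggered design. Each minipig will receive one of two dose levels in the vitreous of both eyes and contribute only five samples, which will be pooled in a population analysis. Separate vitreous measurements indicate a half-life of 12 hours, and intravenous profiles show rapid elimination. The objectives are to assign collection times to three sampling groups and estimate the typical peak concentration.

The priority is to cover both an early and a late peak. Peptide leaving the vitreous may be held up before reaching blood, and pooling animals cannot make up for a window in which none was sampled.

1. Define amounts in the vitreous (A), transit (B), central (C) and peripheral (P) compartments:

   dA/dt = −k1·A

   dB/dt = k1·A − k2·B

   dC/dt = k2·B − (k3 + k5)·C + k4·P

   dP/dt = k3·C − k4·P

   Start A at the combined dose for both eyes and the rest at zero. Divide C by central volume V to obtain concentration.

2. Lock k1 at 0.058 per hour. Obtain k3, k4, k5 and V from the intravenous profiles, weighting proportionally for the rates, and lock them too. Drop P if the decline is monoexponential.

3. Simulate direct transfer by sending k1·A straight into C. Then simulate transit with k2 equal to k1/3, k1 and 3·k1. The delayed peak falls near ln(k2/k1)/(k2 − k1) + 1/k5. The first term spans roughly 10–29 hours here and equals 1/k1, about 17 hours, when the rates match.

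4. At each dose, sample the first group at 0.5, 3, 12, 24 and 48 hours, the second at 1, 5, 16, 30 and 60, and the third at 2, 8, 20, 36 and 72. If the earliest concentration is highest, note that the peak may have preceded it.

5. Verify that exposure is proportional to dose, then estimate a common k2 from the pooled plasma data. Free V only if the fast intravenous decline left it imprecise, and check that it stays inside its original confidence interval.

6. Overlay both models on the observed ascent, maximum and decline. Both give a total area of dose/clearance, so area cannot decide between them. Prefer direct transfer if k2 is far above k1.

Transit has been described for very few compounds, and laboratories disagree, so the last check is mandatory. The fitted k2 will not be assigned to a tissue or scaled to other species.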